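A reagent that disturbs two processes hands the credit for both to the one on its label.

Cell biologists measure autophagy, the cell's recycling, by blocking digestion and counting the fluorescent spots that collect. Long exposures alter counts even in mutants incapable of autophagy, possibly by disturbing other processes.

Botanists apply iodide to flower buds to remove hydrogen peroxide. Repeated doses also raise the superoxide signal, for unknown reasons, so altered petal cells could reflect either oxidant. In both cases, treated minus untreated may contain two effects.

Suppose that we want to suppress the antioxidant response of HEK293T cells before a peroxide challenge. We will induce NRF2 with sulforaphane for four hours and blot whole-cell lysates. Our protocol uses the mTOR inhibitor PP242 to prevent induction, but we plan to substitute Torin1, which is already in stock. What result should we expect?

The substitution assumes that a drug's effect belongs to its named target, which fails when something else it touches moves the readout. PP242 corresponds to the iodide, and NRF2 to petal shape. Crediting mTOR could leave our supposedly suppressed cells fully induced.

Expect that Torin1 may fail. In HEK293T, PP242 can prevent NRF2 accumulation while Torin1, rapamycin and starvation leave it intact, so its effect is probably off-target. NRF2's rapid turnover does not imply dependence on mTORC1. Laboratories disagree, so first compare all four treatments and vehicle, with and without sulforaphane. Start Torin1 at 250 nM, and match PP242 to it by suppression of phospho-S6K and phospho-4E-BP1. Substitute only if Torin1 also prevents induction.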